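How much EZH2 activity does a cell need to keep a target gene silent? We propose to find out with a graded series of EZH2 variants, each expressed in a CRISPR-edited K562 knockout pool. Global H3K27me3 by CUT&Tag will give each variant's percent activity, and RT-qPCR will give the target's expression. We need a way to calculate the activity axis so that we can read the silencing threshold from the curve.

Start with what makes up the normalized signal. A variant that expresses and assembles normally gives S_variant = B + aD, where B is the background with inactive EZH2 protein present, D is the signal added by wild-type catalysis, and a is fractional activity.

A catalytically dead rescue, such as Y731F, has a = 0 and measures B. Wild type measures B + D. Therefore:

a = (S_variant − S_dead)/(S_WT − S_dead).

Empty vector seems a natural substitute for B, but in bulk K562 knockouts at day 14 it retains more H3K27me3 than Y731F does. Write its signal as B + gD. Using it as zero gives:

apparent activity = (a − g)/(1 − g).

A variant with a = g now appears inactive, and anything weaker appears negative. The threshold shifts in the same way, most severely when it is low, so silencing could seem to require no catalysis at all.

Since g may differ under your conditions, run both baselines beside the variants, matching expression among the rescues. If g is zero, use either. If it is positive, plot target expression against 100a, mark empty vector at 100g, and fit the threshold on that axis.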